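Bayesian tests of gene flow are meant to establish whether species have interbred. For weak signals, several small sets of species can all give strong support that the full set withdraws, possibly because each species' single sequence blends its parental copies. Agreement among analyses that share a simplification says little about the simplification itself.

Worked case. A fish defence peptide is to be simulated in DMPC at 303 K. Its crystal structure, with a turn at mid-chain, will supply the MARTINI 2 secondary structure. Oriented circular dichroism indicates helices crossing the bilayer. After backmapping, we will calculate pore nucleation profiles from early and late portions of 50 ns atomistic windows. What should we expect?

Both portions inherit the same starting conformations, and where those change slowly, agreement follows whether they are representative or not. The portions resemble the small species sets, and the copied turn is their shared simplification.

Expect matching profiles, then, but suspect that both are too high. The direction is known from a different peptide, in which a coarse-grained hinge can trap U shapes that survive backmapping and raise the cost by tens of kJ/mol. A viable pore might thus be dismissed. Not every laboratory finds this, so it needs testing.

Because the spectra indicate spanning helices, specify helix throughout the chain for the main calculation. Equilibrate each window for 500 ns before backmapping, and count spanning and folded peptides at both resolutions. Run the hinged version as a separate comparison. If trapping matters here, it should show more U shapes and a higher profile.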